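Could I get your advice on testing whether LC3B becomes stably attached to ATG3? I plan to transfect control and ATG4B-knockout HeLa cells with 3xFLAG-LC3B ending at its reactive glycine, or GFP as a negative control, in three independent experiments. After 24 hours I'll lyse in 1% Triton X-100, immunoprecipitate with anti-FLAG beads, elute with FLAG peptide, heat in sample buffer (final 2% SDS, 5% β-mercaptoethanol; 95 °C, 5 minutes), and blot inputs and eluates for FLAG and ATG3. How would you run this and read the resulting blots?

Let's follow the tagged LC3B. With its glycine already exposed, it needs no ATG4B priming, so in both lines it passes through ATG7 onto ATG3's catalytic cysteine. From there it can reach lipid or a protein lysine, including one on ATG3 itself.

In Triton, ATG4B remains active and could strip conjugates from the control sample during immunoprecipitation. That could exaggerate the difference between lines, though it would not create the knockout's band. We'll work cold and add fresh 20 mM N-ethylmaleimide at lysis.

The beads and peptide elution then deliver free and lipidated LC3B, stable conjugates, thioesters and noncovalent partners. Could the thioester fool us? A substantial share would have to survive roughly 0.7 M mercaptoethanol at 95 °C in SDS, conditions that readily cleave thioesters. With fresh reductant that is unlikely, so this ATG3 will run at its ordinary size, along with any that was bound noncovalently.

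So we run the plan and look for free ATG3 near 40 kDa and a shifted band at roughly 55 to 60 kDa that reacts with both antibodies. Peptide elution keeps most antibody heavy chain out of that region, and the GFP lane checks it. Unshifted ATG3 in the eluate shows association or a cleaved thioester. A shifted band enriched in eluates and absent with GFP shows stable covalent attachment of the expressed LC3B, and we expect it to be strongest in the knockout and faint or absent in controls. Other FLAG bands may be additional targets, so we read the ATG3 blot first.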